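A gel shift with competitor DNA is meant to reveal whether a protein prefers one sequence. I read that a large excess of random DNA can erase binding to the labelled probe even for a selective protein, possibly in part because abundance makes up for weak affinity. My general note is that when rivals share a limited partner, the outcome reflects their amounts as well as their attractions.

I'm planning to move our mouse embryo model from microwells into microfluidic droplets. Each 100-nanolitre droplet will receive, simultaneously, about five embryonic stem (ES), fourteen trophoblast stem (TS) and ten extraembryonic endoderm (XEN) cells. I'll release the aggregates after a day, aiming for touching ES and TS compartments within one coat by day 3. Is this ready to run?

Again I have two binders and one scarce partner. The ES cluster corresponds to the protein, TS to the probe, and XEN to the competitor. Unlike random DNA, though, XEN is the stronger binder, so a modest increase may suffice. I could lose ES–TS contact and blame the droplets.

In microwells, about ten XEN cells can enclose ES and exclude TS, whereas five leave room, with adhesion the same throughout. Other labs report mixed results, and droplets may behave differently, so I need a pilot. I'll load five, seven and ten XEN cells with everything else fixed, then stain all three lineages on days 1 and 3. I'll reject doses that typically seal ES off early, and keep one that eventually covers both touching compartments.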